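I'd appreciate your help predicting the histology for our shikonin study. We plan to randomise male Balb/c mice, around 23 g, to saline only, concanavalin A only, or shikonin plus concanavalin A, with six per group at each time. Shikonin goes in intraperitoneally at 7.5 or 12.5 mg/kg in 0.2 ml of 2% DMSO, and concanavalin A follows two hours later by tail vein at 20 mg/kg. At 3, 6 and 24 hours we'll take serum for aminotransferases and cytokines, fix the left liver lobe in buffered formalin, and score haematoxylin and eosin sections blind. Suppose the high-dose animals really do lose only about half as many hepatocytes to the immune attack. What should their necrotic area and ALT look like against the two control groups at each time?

Concanavalin A activates liver T cells, NKT cells and macrophages. Cytokines rise first, ALT leaks out as hepatocytes die, and visible necrosis develops last. Only the shikonin groups receive DMSO, but 4 µl per mouse is unlikely to shift injury this severe appreciably.

As rough expectations, saline controls should show no necrosis and ALT of 20–60 U/L throughout. At 3 hours, both challenged groups should show congestion, little necrosis and at most modest ALT rises, so they will probably overlap. At 6 hours, concanavalin A alone should give early necrotic foci and ALT in the high hundreds to thousands, with high-dose shikonin giving smaller foci and about half the rise.

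Histology should separate best at 24 hours. If confluent necrosis covers, say, 30–40% of the section with concanavalin A alone, expect around 15–20% with shikonin. ALT may be past its peak, but should again be roughly halved and well above saline. With six mice per group, expect some overlap between individuals, especially for ALT.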